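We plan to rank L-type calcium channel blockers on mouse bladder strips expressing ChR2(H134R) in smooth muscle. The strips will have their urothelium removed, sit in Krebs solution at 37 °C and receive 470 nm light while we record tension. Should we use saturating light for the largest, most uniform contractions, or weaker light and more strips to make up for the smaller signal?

Tension tells you that the job got done without telling you what did it. When a substitute mechanism can finish the job, failure of the intended one goes unseen. Some bacteria engineered to put phosphoserine into proteins illustrate this: when insertion fails, they use an ordinary amino acid, and the yield still looks excellent.

Your substitute could be ChR2, which would make good blockers seem feeble. In aorta, bright light gives nearly full force with L-type channels blocked, apparently because calcium enters through the opsin. It also raises intracellular pH. For bladder this is only a suspicion, but I would take the weaker light and let a calibration say how weak.

Measure plateau tension from 0.01 to 7 mW/mm², then repeat in 1 µM nifedipine, confirming that this nearly abolishes KCl contraction. Work below the highest intensity at which block reaches 95%. If you need more than 0.1 mW/mm², first check that intracellular pH holds steady.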